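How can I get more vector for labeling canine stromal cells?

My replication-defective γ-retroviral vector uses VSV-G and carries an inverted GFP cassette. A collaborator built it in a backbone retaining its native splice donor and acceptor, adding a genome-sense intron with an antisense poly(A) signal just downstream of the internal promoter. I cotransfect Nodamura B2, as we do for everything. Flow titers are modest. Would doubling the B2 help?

Start by taking B2 out. It helps when opposing transcripts pair into double-stranded RNA, which your collaborator's insert is there to prevent. Once that problem is gone, B2 can depress γ-retroviral yield, possibly by hindering packaging.

If titer is still low, you have two suspects. First, the native splice sites may compete with those of the insert. Use a backbone with none flanking the packaging signal. Correct splicing should give target cells as bright as an insert-free vector does.

Second, VSV-G lets particles enter your producers. These progeny have lost the intron, so they may restart antisense transcription. Try 20 nM bafilomycin A1 for three hours before the next-day medium change, expecting partial help at best.

The bafilomycin benefit comes from lentiviral work and the B2 penalty from ecotropic vectors, so neither is established for your combination. Test each separately in three or more paired preparations, keeping DNA constant with empty plasmid. From wells below 20% GFP-positive, calculate titer as fraction positive × cells plated ÷ supernatant volume in mL.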